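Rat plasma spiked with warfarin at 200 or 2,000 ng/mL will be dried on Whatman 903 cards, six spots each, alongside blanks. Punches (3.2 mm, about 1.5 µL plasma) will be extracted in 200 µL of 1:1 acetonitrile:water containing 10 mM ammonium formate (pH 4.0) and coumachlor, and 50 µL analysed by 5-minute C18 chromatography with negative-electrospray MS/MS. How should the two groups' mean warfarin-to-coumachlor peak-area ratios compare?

If this comparison came out wrong despite clean blanks, I would look first at the ion source. Plasma lipids or card extractables could elute with warfarin and change its signal, and blanks wouldn't reveal that because they contain no warfarin to suppress. However, both groups have the same plasma, paper and extraction, so even a 50% loss of signal would cancel between them. To distort the comparison, suppression would have to differ between groups and escape correction by coumachlor, a close analogue. With plasma diluted about 130-fold and less than 0.4 µL of it injected, that is unlikely.

The other hidden failure would be a nonlinear response, with the high group saturating the source or detector. At full recovery, your extracts contain about 1.5 and 15 ng/mL, or 75 and 750 pg on column. Those loads are normally easy to measure and within the linear range for warfarin by MS/MS, so appreciable compression is also unlikely.

You should expect the 2,000 ng/mL group's mean warfarin-to-coumachlor ratio to be about ten times that of the 200 ng/mL group, with modest scatter from spotting and punching.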